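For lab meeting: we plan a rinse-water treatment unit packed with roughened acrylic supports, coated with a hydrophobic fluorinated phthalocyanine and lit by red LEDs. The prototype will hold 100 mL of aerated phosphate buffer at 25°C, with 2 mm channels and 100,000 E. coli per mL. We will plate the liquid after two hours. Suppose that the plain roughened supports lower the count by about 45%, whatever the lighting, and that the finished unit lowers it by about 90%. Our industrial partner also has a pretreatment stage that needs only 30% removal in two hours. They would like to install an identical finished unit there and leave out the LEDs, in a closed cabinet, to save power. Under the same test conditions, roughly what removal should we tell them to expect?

Can I simply quote 45%? It is tempting to assign that much to the supports and the rest to light. But the 45% belongs to bare acrylic, and the partner would be installing coated acrylic in the dark, which neither figure describes.

Where do the bacteria go on the plain supports? Acrylic is not appreciably bactericidal, and E. coli should survive two hours in buffer at 25°C. Most missing cells have probably stuck to the surface or lodged in its grooves, since plating the liquid counts capture and killing alike.

Will that capture survive coating? I cannot assume so, because the cells now meet a fluorinated layer. It may fill the grooves and weaken adhesion, and a rough, water-repellent surface may hold air pockets that keep cells away from much of the solid. The 2 mm channels are far too wide to strain them out instead.

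Could the coating capture more? Hydrophobic surfaces do sometimes favor attachment, so this remains possible. However, it would need good wetting, and typical E. coli cells are fairly hydrophilic and negatively charged. I think reduced capture is more likely.

Doesn't the 90% show that cells reach the coating? It suggests that they come close, but singlet oxygen can cross small air gaps and kill cells that never attach firmly. The illuminated unit could therefore work well while retaining very few bacteria.

Could anything keep killing in the cabinet? Aeration supplies oxygen, but without light the dye makes essentially no singlet oxygen. I would also expect little dark toxicity from a poorly soluble, immobilized phthalocyanine.

So what would I tell the partner? I would tell them to expect little removal, roughly 10%, and not to count on meeting 30%. That figure is a judgment rather than a calculation. I am confident that the 45% cannot be assumed to carry over, but only moderately confident that the coated unit will fall short. I would propose plain roughened supports for their stage, since those already give about 45% under these conditions, and accept the finished unit only after it passes the same two-hour test in darkness.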